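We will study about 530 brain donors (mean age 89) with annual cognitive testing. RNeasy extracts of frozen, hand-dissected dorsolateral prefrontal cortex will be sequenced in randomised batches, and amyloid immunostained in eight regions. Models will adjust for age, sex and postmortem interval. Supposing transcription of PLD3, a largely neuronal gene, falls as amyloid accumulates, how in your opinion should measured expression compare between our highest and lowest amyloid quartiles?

Measured PLD3 expression should be lower in the highest amyloid quartile. With roughly 130 donors per quartile and randomised batches, a moderate decrease should be detectable, although individual values will overlap.

Bulk RNA also reflects cell composition, so high-amyloid cortex with fewer neurons and more glia would yield less PLD3. However, that pushes in the same direction as the transcriptional fall you are supposing. To cancel it, diseased samples would have to be richer in neurons, which is implausible. Composition would matter for estimating how much of the decline occurs within each neuron, but here it would simply widen the expected gap between quartiles.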